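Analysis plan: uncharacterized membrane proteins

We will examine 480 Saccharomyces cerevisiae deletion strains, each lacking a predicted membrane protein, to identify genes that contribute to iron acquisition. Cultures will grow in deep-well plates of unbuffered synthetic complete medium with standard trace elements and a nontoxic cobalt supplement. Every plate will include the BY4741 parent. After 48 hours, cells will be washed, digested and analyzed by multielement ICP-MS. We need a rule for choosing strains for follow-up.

Selection rule. A strain will advance if it has high molybdenum, low iron or low copper. Iron alone is insufficient because uptake mutants in sufficient medium can raise Mo with no significant change in Fe, Cu, Co, Mn or Zn. We retain low Fe and Cu because such mutants show those decreases under some conditions.

Pilot. Evidence for the Mo-only profile is narrow, and its mechanism is unknown. We will confirm that cellular Mo is quantifiable and rises in fet3Δ, ftr1Δ, ctr1Δ and iron-limited parent with our medium, harvest time and washes. The assay should resolve increases as small as about a fifth. We will also inspect these controls' Fe and Cu.

Measurement. Four cultures per strain will be analyzed for Mo, Fe, Cu, K, Mn, Mg, P, S, Zn and Co. Single cultures could miss about half the hits.

Scoring. After normalizing for biomass and plate, we will calculate Z = (strain value − reference median) / robust standard deviation. Initial cutoffs will be 3.5 for Mo and −3.5 for Fe or Cu, adjusted using control recovery and the false discovery rate.

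Interpretation. High Mo, alone or with low Fe or Cu, will be read first as a possible defect in iron uptake, iron handling or copper supply. Accompanying low K and Mn will suggest mitochondrial dysfunction, the main alternative. Accompanying low Mg, P and Co will suggest a vacuolar ATPase defect.

Confirmation. Before considering molybdate or sulfate transport, we will measure growth under iron chelation, iron-regulon induction, and restoration of growth and normal Mo by added iron or copper. We will test glycerol growth with and without those supplements and record spent-medium pH.

Limits. Assignments remain provisional until confirmed, since some mitochondrial and general transcription mutants also raise Mo alone. Normal Mo will not exclude a role in iron homeostasis.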